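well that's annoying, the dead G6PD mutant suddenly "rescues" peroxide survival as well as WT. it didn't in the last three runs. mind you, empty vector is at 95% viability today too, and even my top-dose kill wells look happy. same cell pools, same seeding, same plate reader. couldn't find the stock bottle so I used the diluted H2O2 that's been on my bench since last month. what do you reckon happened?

Your peroxide has almost certainly gone off. With empty vector at 95% and the kill wells alive, the cells had no real challenge, so there was nothing to rescue. Dilute H2O2 can decay badly over a month on the bench, especially with light or trace metals. Log this as a failed kill control. It doesn't count against your three earlier runs.

For the repeat, I'd do this:

1. Get a new or reliably refrigerated bottle of 30% stock, which is about 9.8 M. Adding 10 µL to 970 µL of water gives roughly 100 mM.
2. If you want confirmation today, read old and fresh solutions at 240 nm in a quartz or UV-transparent cuvette. With an extinction coefficient of 43.6 per molar per centimetre, 10 mM should read about 0.44 against water. Peroxide test strips are better if the old dilution is very weak or in medium.
3. Dilute into medium immediately before dosing, because serum and especially pyruvate consume peroxide. Keep the medium, volume and exposure time the same as in the good runs.
4. Run empty vector, WT and mutant across your usual doses, adding a twofold step at each end, since a new bottle may shift the curve. Include a few empty vector wells with the old solution at the nominal top dose. If fresh kills and old doesn't, that settles it.

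If verified fresh peroxide also fails to kill, check whether your medium has been swapped for a version with pyruvate, which is easy to miss because the bottles look almost identical. Repeat in pyruvate-free medium if so. Otherwise, recheck the dilution arithmetic and whether the stock is 3% or 30%.

From now on, keep the stock dark at 4°C and discard dilutions the same day. I'd expect the mutant to go back to failing once the controls die properly.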